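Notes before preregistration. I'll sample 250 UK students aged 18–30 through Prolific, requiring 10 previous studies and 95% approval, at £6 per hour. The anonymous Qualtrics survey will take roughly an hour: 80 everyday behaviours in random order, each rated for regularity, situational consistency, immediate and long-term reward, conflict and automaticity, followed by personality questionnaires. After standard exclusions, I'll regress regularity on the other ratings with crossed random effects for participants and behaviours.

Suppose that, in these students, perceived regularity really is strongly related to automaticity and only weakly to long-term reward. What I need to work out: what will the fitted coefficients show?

An hour of repetitive ratings, 480 before the questionnaires begin, could produce some careless answering. Random responses would weaken the slopes, while leaving sliders in similar positions could create spurious associations. To erase a strong-versus-weak contrast, though, this would have to affect a large share of the data or fall mainly on the automaticity ratings. Your approval threshold and exclusions make the former unlikely, and nothing in the design suggests the latter. Randomising the behaviours spreads fatigue across items, and participant intercepts absorb general preferences for high or low numbers. I would expect modest attenuation at most.

The other consideration is that each coefficient describes an association with the other ratings held constant. Automaticity probably overlaps with situational consistency, and long-term reward with immediate reward and conflict, so the coefficients may be smaller than the simple associations. Automaticity would have to be nearly redundant with the other predictors to lose its contribution, which is unlikely for these related but distinct judgements. With up to 20,000 observations, moderate overlap should still leave good precision. An already weak long-term reward coefficient could, however, move to around zero.

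You should see a clearly positive, substantial coefficient for automaticity and a much smaller one for long-term reward, assuming the underlying relations run in the usual positive direction. The small one may still be statistically significant in a dataset this large, so preregister a comparison of standardised coefficients and their intervals. The fitted model should recover the strong and weak pattern you have supposed for these students' perceived regularity.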